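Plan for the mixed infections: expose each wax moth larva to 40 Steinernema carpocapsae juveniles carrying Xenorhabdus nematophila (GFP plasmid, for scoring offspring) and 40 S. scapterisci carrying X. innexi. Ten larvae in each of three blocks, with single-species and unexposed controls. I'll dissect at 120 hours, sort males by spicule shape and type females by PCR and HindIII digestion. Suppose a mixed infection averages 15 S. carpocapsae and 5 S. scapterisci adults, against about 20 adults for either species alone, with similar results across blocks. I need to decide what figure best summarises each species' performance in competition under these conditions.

Infective juveniles enter the larva, release their symbionts and develop into adults as the bacteria kill and digest the host. Adults counted at 120 hours therefore mainly reflect how many founders got in and matured. Spicule shape and the PCR digest identify the worms themselves, so the counts do not depend on fluorescence or on the plasmid being retained.

Could the cost of the plasmid and GFP have shifted the contest? It would have to weaken X. nematophila enough to affect nematode development within five days. S. carpocapsae with the labelled symbiont yields about 20 adults alone, the same as its rival, so there is no sign of a serious handicap. Any small burden would also be expected to work against S. carpocapsae, which is the species that comes out ahead. It is not a plausible explanation for a threefold advantage.

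The best summary is each species' adult count in mixed infection divided by its count alone, at the same 40 juveniles of that species. This is 15/20, or 0.75, for S. carpocapsae and 5/20, or 0.25, for S. scapterisci. Sharing a host thus reduces their adult numbers by 25% and 75%, respectively. This ratio is useful because it measures each species against its own baseline.

As supporting figures, I will give the fraction of applied juveniles recovered as adults, which is 50% for either species alone, against 37.5% and 12.5% in the mixture. The total remains about 20 adults per host, split 3:1. I will calculate confidence intervals with the larva as the replicate and block included in the model, and plot the three blocks separately to show their agreement.

The headline result is relative adult establishment of 0.75 versus 0.25, making S. carpocapsae the stronger competitor in wax moth larvae at this dose and time point.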